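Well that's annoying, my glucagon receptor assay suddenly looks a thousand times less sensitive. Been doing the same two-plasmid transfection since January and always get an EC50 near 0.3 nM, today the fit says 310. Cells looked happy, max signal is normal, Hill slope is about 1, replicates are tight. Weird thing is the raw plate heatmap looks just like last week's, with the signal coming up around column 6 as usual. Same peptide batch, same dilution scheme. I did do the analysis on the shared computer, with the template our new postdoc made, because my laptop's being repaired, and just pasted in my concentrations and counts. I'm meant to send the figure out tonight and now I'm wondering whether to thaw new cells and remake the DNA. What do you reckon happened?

This is almost certainly a units mismatch in the new template, so don't thaw cells or remake DNA. An EC50 of 310 pM is 0.31 nM, exactly your usual value. A real thousandfold shift would move the rise by three columns with tenfold dilutions, or about six with threefold, and your heatmap hasn't moved.

I'd check in this order:

1. Look up the concentration in column 6. If it's in the neighbourhood of 0.3 nM, the experiment worked.

2. Check the template's output units. It may simply report in pM, in which case the fit is already right.

3. Check what units the input column expects, and click on its formulas to look for a conversion. Pasting nM values into a column that expects µM would turn 0.31 nM into 310 nM.

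4. Paste in last week's data, if you can get at it. An answer near 300 confirms that the difference comes from the analysis.

If the template is hard to untangle, fit a four-parameter logistic curve in a fresh file using molar concentrations. You should get a log EC50 of about -9.5.

Before sending the figure tonight, make sure the x-axis and quoted EC50 both show the right units. It's also worth asking your postdoc to label the units on the template.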